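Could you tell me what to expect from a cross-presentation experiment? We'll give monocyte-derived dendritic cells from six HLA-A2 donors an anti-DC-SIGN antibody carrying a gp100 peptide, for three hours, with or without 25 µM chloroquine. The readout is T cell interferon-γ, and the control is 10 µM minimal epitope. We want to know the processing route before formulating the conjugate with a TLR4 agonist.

You are relying on a strongly driven, downstream signal to vouch for the parts that produce it. Such signals often top out early, leaving room for parts to disappear unnoticed. Old mice, for instance, can produce nearly youthful inner-ear echoes after losing many of the hair cells responsible. The reason is unsettled, though the survivors may suffice, and it takes a cell count to reveal the loss.

Your echo is interferon-γ, and the uncounted parts are HLA-A2 molecules. Expect chloroquine to reduce the conjugate response and spare the control, probably because so much epitope saturates T cells regardless. That pattern invites you to overstate the role of acidification.

Your treatment can itself lower surface HLA-A2 behind a normal control. The evidence is sparse, and I can't tell you how much inhibition it explains. Stain HLA-A2 for every donor under the assay's exact conditions, and also compare drug with vehicle using epitope diluted to match the conjugate response. If HLA-A2 drops, report that processing and MHC-I availability cannot be separated. Assign the route with inhibitors that preserve it, including epoxomicin and MG132, both without agonist and with 100 ng/ml LPS given alongside antigen. Proteasome dependence may appear only with LPS.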